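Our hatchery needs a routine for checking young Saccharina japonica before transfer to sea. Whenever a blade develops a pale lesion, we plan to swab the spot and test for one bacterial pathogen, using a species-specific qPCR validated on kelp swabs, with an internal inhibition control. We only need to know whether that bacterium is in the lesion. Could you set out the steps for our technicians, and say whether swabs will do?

Swabs will do well. They damage kelp cells and pick up chloroplast DNA, which matters when you survey a whole community with universal 16S primers, since the host then takes a share of the reads. For that work on frozen blades I would suggest a wash. Your primers recognize one bacterium and do not amplify chloroplasts. A swab also samples the lesion itself, whereas washing a blade would mix that spot with all the healthy surface around it.

Give your technicians these steps:

1. Put on fresh gloves for each tank. Photograph the lesion, and note the tank, seed line and date.
2. Rub a sterile swab over the lesion and its edge, using the swab type and contact time specified for the assay. Use one swab per lesion.
3. Seal it in a labelled tube and store it as the assay directs. Open and tube an unused swab at the same bench as a sampling blank.
4. Extract DNA with the kit used in the validation, and include an extraction blank in each batch.
5. Run the qPCR with the inhibition control in every sample, alongside a positive control and a no-template control.
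6. Read the controls first. Repeat the affected work if the positive control fails or a blank shows the target.
7. If the inhibition control is late or absent, dilute the extract tenfold or clean it up, then rerun it. Kelp extracts can inhibit PCR, and an inhibited reaction cannot count as a negative. Dilution also reduces the target, so note it on the report.
8. Report the bacterium as detected when the signal meets the validated cutoff, and as not detected when it does not and all controls pass. Resample any lesion that remains unresolved.

Stock the tank room with sterile swabs and adopt the routine you proposed.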